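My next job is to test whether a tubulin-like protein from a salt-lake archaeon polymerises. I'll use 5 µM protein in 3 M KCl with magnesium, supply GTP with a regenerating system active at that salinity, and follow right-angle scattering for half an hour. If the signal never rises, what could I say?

The obvious worry is running out of GTP, but the regenerating system covers that.

I'm more bothered that a positive requires something besides the ability being tested. Such assays lump "can't do it" together with "can, but doesn't show it". Rats with spinal injuries score zero on a rotating rod when they are unable to stay on, but also when they simply don't try.

My extra requirement is that the polymers scatter strongly. Short or fleeting ones might not, and I'd wrongly write the protein off. A flat trace would mean only that I had detected no scatterers.

A haloarchaeal actin can pellet with ATP in molar KCl yet give no scattering without crowding. With about 17.6% PEG 8000 and three-hour endpoints, its critical concentration comes close to the PEG-free pelleting value. For my protein this is only a suspicion. I'll test PEG-free pelleting with GTP and GDP, then pilot scattering with and without that much PEG, including GDP and protein-free controls. A GTP-dependent pellet from an optically flat sample would show that scattering had missed the assembly.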